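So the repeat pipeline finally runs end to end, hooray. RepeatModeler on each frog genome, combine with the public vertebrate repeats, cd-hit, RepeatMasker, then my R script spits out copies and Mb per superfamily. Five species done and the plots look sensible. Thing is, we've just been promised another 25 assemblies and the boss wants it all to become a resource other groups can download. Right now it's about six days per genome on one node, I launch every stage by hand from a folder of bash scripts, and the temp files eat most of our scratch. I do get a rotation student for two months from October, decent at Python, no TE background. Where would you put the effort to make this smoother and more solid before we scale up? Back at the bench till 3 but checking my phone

I'd put most of the effort into a Snakemake or Nextflow workflow with pinned containers, parallel cluster submission and automatic cleanup of temp files. Twenty-five genomes is 150 days on one node, or about a month on five. That suits your student, who can test it by reproducing a finished species' table from your existing library.

Spend your own time on the library, since other groups will inherit its errors. Remove host genes and curate the most abundant families, especially the unknowns. Public vertebrate Mutator (MuDR) labels are doubtful and RepeatModeler can inherit them, so mark those families unverified until they align with a trusted Mutator transposase's catalytic domain. Finish discovery first, keeping RepeatModeler's seed alignments, then mask all 30 genomes with one frozen version so they're comparable. Check that your R script merges fragments before counting copies.

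Release the library, annotations and workflow on Zenodo, and submit the curated families to Dfam.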